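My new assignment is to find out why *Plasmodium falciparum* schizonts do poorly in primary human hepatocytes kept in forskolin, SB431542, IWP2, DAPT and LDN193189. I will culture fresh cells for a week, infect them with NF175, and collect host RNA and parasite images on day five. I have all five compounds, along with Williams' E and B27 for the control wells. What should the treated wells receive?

I should give them the complete five-compound cocktail. In week-old human hepatocyte cultures it supports falciparum schizont number and size poorly, although three of its ingredients help separately. If I simply wanted good parasite growth, I would use B27 medium with one additive: IWP2 for size and maturation, or either SB431542 or DAPT for numbers. Here, though, the mixture is the thing I have to explain, and replacing it would remove my subject. I'll keep all five together and run the B27 controls alongside, matching donor, parasite batch and solvent.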